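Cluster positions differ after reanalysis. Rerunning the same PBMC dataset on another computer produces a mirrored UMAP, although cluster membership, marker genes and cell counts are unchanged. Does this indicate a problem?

No, a mirrored UMAP is harmless. Its orientation and axes are arbitrary, and your unchanged clusters, markers and counts show that the analysis reproduced. Different numerical libraries or package versions can flip the signs of the vectors used to initialise the layout, even with the same seed.

To keep figures consistent:

1. Multiply the flipped axis by minus one, which preserves every distance in the plot.
2. Save the final coordinates with their cell barcodes and reuse them instead of rerunning UMAP.
3. Fix the seed and record package versions with renv, conda or a container, though small differences between machines can remain.

Either plot is fine to use.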